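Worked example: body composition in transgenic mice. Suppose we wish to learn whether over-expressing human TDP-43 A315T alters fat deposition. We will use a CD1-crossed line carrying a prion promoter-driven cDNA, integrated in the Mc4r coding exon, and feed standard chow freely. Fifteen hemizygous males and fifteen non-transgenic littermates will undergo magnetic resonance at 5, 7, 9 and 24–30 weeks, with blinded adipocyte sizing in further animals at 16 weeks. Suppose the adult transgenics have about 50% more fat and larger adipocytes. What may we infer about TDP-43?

The transgenic mice differ from their littermates in two ways: they express human TDP-43 A315T, and they carry an insertion in the coding exon of Mc4r. Insertion effects are often only a remote possibility, but here the location is known. Mc4r has a single coding exon, so a transgene within it will almost certainly inactivate that copy. Every hemizygous transgenic is therefore also effectively a heterozygous Mc4r knockout, while every control has two intact copies.

The question is whether losing one copy could produce an effect this large. The melanocortin-4 receptor restrains food intake and supports energy expenditure, and it is haploinsufficient in both mice and humans. Heterozygous mice fed freely on ordinary chow develop obesity intermediate between that of wild-type and null animals, becoming clearer as they mature. Roughly 50% more adult fat, with enlarged adipocytes, is well within what that lesion alone could cause.

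Littermate controls handle the mixed CD1 background, and magnetic resonance and blinded sizing can establish that the difference is real. None of these separates the transgene from its insertion site, because the two are always inherited together. The time course does not help either, since a gradually widening gap fits both explanations. TDP-43 could affect fat through neuronal or metabolic changes, but its contribution here could be positive, zero or even negative and masked.

The result therefore shows only that this line is fatter, and Mc4r haploinsufficiency is the likeliest explanation. No effect of TDP-43 on fat deposition can be inferred. Testing that requires independent lines with comparable expression and intact Mc4r, or a safe-harbour insertion. Alternatively, these mice could be compared with Mc4r heterozygous nulls on the same background, ideally carrying a non-expressing cassette at the same site. Pair-feeding alone would not settle it, because the receptor also influences energy expenditure.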